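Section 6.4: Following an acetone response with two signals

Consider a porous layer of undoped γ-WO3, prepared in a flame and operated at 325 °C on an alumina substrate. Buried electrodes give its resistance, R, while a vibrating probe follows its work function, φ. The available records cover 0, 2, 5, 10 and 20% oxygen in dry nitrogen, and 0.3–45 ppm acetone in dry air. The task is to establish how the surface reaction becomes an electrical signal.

Three terms contribute to a work function shift: Δφ = qΔVs + Δχ + Δ(Ec − EF). They represent band bending, electron affinity and the bulk Fermi position. Conventional calibration treats dry oxygen as acting on the first alone. For flame-made, undoped γ-WO3 this is unsafe, since the resulting curve of R against φ may turn back on itself. Dipoles from molecular oxygen are one possible explanation. The evidence is sparse, so each phase and composition needs its own test.

First verify the equipment using SnO2. Next, require that R and φ each grow with oxygen, recover on its removal, and give a straight plot of ln R against φ. If any condition fails, present the series without a fit.

Then treat the acetone record independently, since it can remain log-linear regardless. Plot ln(R/R_air) against Δφ and obtain m from the gradient, 1/(mkT). Here a tenfold resistance change corresponds to 119m meV. When oxygen fails, this gradient is the better guide to transduction. Values of m near unity agree with depletion-controlled conduction, whereas much smaller values suggest additional processes. Straightness alone never demonstrates constant affinity.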